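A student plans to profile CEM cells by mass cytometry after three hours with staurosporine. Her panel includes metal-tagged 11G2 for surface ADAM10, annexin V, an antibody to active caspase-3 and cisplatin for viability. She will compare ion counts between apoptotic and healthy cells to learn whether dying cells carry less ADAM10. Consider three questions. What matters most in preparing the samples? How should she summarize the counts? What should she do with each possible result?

1. She should stain a matched aliquot with a knockout-validated ADAM10 antibody whose extracellular epitope lies outside the disintegrin domain bound by 11G2. Both antibodies must go onto intact cells, ahead of fixation and permeabilization for caspase staining. This treatment leaves apoptotic CEM cells with hardly any 11G2 staining, yet their ADAM10-dependent CD43 shedding grows. A metal tag still reports only antibody binding, so low counts alone cannot establish that the protein is gone.

2. After removing cisplatin-positive events, she should define healthy cells as negative for both annexin V and active caspase-3, since cisplatin misses early apoptosis. For each ADAM10 antibody, she then calculates (apoptotic counts − apoptotic background) / (healthy counts − healthy background).

3. A low ratio for 11G2 alone argues for an obscured epitope, and she should try the second antibody in its place. Two low ratios suggest real depletion, although both sites might be obscured. She should then sort fresh, intact cells by annexin V, biotinylate the surfaces of equal numbers on ice and blot the streptavidin pull-down, concluding that ADAM10 is depleted only if its mature form is reduced there too.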